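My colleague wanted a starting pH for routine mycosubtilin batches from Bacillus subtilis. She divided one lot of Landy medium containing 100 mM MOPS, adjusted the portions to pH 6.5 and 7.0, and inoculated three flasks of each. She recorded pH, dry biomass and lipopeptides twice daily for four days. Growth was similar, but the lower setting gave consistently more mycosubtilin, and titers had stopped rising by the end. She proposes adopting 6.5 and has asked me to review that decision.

Her conclusion is sound, and she should go ahead. A comparison like this becomes misleading when the buffer changes along with the pH. In particular, MES is often chosen for the more acidic flasks, and at 100 mM it can depress lipopeptide output severalfold in B. subtilis. A buffer effect then gets read as a pH effect.

Here, both portions came from the same lot of MOPS medium. No culture received MES, and buffer identity cannot explain the difference. There is no reason to hold up her batches for a comparison of buffers. Her four-day record also covers the period in which mycosubtilin may fall away or surfactin may build up.

She can finish the analysis in the ordinary way. She should plot mean titers and their spread beside the measured pH curves, then harvest at the earliest time that mycosubtilin reaches its maximum. Her report should describe 6.5 as the better of the two starting values for this strain, since flask pH moves during growth and she has not examined other values.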